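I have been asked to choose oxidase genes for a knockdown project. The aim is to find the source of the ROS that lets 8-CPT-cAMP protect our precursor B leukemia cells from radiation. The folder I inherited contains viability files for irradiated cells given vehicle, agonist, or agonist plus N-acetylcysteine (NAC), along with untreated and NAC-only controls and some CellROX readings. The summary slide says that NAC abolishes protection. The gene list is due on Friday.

Any list I make assumes that protection needs ROS, and that claim rests entirely on the NAC arm. In this kind of leukemia, NAC and 8-CPT-cAMP together cause substantial apoptosis with no radiation at all, which would look just like abolished protection. The NAC-only control cannot reveal it. A lower CellROX signal would not settle things either, since ascorbate also removes ROS without this killing.

What I am missing is the unirradiated combination. Collecting it merely to subtract it would not save these files, so I need a fresh experiment.

I will use 100 μM ascorbate for an hour, add 100 μM agonist, and irradiate 45 minutes later. Vehicle, each compound and the pair all get unirradiated twins. Provided the pair is nontoxic at 24 hours, I will compute 1 − (irradiated viability / twin viability) and see how far the agonist lowers it.

If ascorbate cuts both ROS and protection, and a second compatible scavenger agrees, I will pick genes. If protection survives the drop in ROS, I will recommend shelving the knockdowns.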